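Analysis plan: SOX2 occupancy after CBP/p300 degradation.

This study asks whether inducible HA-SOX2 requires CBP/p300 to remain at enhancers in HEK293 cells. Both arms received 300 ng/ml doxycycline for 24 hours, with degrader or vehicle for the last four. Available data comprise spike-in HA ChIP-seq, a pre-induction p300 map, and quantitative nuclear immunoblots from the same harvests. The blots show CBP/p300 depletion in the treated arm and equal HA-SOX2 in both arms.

Separate inducer doses are needed when a degrader changes transgene expression, since additional protein can disguise weaker binding despite spike-in scaling. Here, nuclear HA-SOX2 already matches in the harvests used for ChIP, so the samples will be analysed as collected.

We will compare spike-in-normalised signal between arms, treating p300-rich and p300-poor sites separately. A selective decline at p300-rich sites will support cofactor dependence. Preserved signal will indicate that CBP/p300 is largely dispensable for keeping SOX2 on chromatin over the four-hour treatment.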